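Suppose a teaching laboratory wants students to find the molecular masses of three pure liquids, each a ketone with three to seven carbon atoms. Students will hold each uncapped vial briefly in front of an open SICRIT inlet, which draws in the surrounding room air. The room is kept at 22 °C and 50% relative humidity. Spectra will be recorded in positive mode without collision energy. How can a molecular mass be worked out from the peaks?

The calculation follows from the way the ions form.

1. The discharge ionises the bulk gas, producing reagent ions that then react with the vapour. Which reagent ions are available depends on how much water is present.

2. In very dry air, below about 5 ppmv water, hydrated hydronium ions disappear and small ketones give mostly fragments. This is probably because N₂H⁺ protonates them so exothermically that they break. Under those conditions, the strongest peak would be an unsafe guide to mass.

3. Here the inlet takes in room air. Water's saturation pressure at 22 °C is about 2.6 kPa, so at 50% relative humidity its partial pressure is about 1.3 kPa. Dividing by an atmospheric pressure of 101 kPa gives about 13,000 ppmv. That is thousands of times the water content of the very dry case, and the usual soft ionisation applies.

4. Hydrated hydronium ions pass a proton to the ketone, M, and the product mainly stays whole as MH⁺. Because it has one charge and one extra proton, its nominal m/z equals M + 1.

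5. Some of these ions hold on to a water molecule, which puts a hydrate at M + 19. At higher vapour concentrations, two ketone molecules share a proton and give a dimer at 2M + 1. Moving the vial farther away weakens the dimer relative to MH⁺.

6. Subtracting a room-air blank shows which peaks belong to the liquid. For 3-pentanone, for example, MH⁺ would fall at m/z 87, with any hydrate at 105 and any dimer at 173. All three lead to a nominal mass of 86.

The air already supplies the water that gentle ionisation needs. Have the students use the open inlet as planned, pick out MH⁺ and subtract one.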